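Around the molt, a shore crab's hormone-storing organs turn almost transparent and tear easily. I read that one hormone sits mostly in small regions that a dissector can leave behind, so the recovered organ appears to have released nearly all of it.

Antibody columns give another partial harvest. They catch only some molecules of a sugar-coated protein, and the catch binds other antibodies differently, probably because of its sugars. Either way, a bias in recovery gets mistaken for a property of the original.

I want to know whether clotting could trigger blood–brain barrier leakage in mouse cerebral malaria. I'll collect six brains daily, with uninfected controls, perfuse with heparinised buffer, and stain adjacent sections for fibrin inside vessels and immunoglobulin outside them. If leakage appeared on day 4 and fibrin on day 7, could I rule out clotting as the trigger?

My two signals face the same wash with unequal chances of surviving it, and the more easily lost of two things will tend to seem the later. Escaped immunoglobulin lies beyond the flow. Clots must cling, like molecules on the column, and their recovery changes with stage, like the crab's hormone. I could get the order backwards.

So I couldn't rule it out. Moving, short-lived coagula occur around day 3 in this model, and my preparation would probably erase them. Their onset has to be measured without perfusion. I'll skip heparin, give fluorescent fibrinogen 48 and 24 hours beforehand, and label plasma with Evans blue. From day 2, I'll make 15–45-minute two-photon recordings through thinned skull, scoring moving coagula, fixed occlusions and dye leakage separately in the same fields.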